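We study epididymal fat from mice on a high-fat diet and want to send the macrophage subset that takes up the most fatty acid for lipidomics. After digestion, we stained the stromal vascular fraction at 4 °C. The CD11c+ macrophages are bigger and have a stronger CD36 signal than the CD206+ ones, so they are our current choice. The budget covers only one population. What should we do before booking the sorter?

Measure uptake before you choose, because size and cold CD36 staining can select the wrong population. In the naive mouse peritoneum, small MHCII+CD206+ macrophages stain more weakly than large residents but take up more BODIPY C16. MHCII-high cells there also raise their surface CD36 within 20 minutes of warming. That reversal cannot be assumed in inflamed fat, so test it as follows.

1. Fix and permeabilize part of the digest. Stain CPT1A, SDHA, ACC1 and G6PD for two hours at 4 °C with Fc block, including both MHCII and CD206 in your gating. A subset richer in the catabolic pair, CPT1A and SDHA, is your provisional candidate.

2. Look up Cd36 and Pparg in matching expression data, if you have any. If these support the enzymes and contradict your surface ranking, set that ranking aside.

3. Run the deciding assay. Put one million live cells in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. Wash twice in cold buffer containing BSA, label for viability and surface markers, and acquire at once. Pair the subsets by animal.

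4. Keep one further aliquot cold, warm another for 20 minutes, and stain both for CD36. Divide the background-subtracted warm signal by the background-subtracted cold signal in each gate, since pooling can hide a change in the rarer subset. Values above one suggest that your original stain missed available receptor.

5. Examine the mitochondrial dyes. Higher TMRM with similar MitoTracker signal would fit more active catabolism in the high-uptake cells.

Sort whichever subset leads in step 3, since enzyme abundance is only a guide to activity. Describe the result as uptake, because it does not establish oxidation, and dependence on CD36 would need blockade or deletion.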